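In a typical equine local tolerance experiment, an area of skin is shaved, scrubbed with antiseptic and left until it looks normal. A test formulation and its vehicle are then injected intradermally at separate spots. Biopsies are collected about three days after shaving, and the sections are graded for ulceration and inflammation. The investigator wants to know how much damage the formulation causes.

Measure ulceration against identically prepared controls, and expect those controls to be injured too. The reason lies in the order of events. Razor and scrub act on every site first, and the microscopic ulcers and dermatitis they can cause may outlast several days of rest.

For a simple model, let b be the fraction of surface ulcerated by preparation, and t the fraction of the remainder ulcerated by the formulation. Ignoring needle damage, controls show b and treated sites show b + t(1 − b). Their difference is t(1 − b).

Assuming that b is zero therefore charges preparation injury to the formulation. Subtracting it avoids that error, but the signal shrinks as b grows, and patchy ulcers add noise. Matching, ulcerated sites cannot establish epidermal safety.

To assess b, compare prepared, uninjected skin with untouched skin on blinded slides. To reduce it, consider gentle clipping, with shaving delayed until just before biopsy. Evidence on ulcer frequency is thin and this alternative is untested, so take pilot biopsies under your own protocol.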